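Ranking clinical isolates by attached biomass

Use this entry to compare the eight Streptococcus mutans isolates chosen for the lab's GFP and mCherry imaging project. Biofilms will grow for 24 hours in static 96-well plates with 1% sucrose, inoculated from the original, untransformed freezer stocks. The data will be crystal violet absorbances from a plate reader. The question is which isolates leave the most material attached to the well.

Labeled strains need imaging beside their parents before comparison, since an isolate can grow as a lawn with a GFP construct and as aggregates with an mCherry construct. These wells receive stocks that were never transformed, so no reporter swap or parent comparison is needed. Run the ordinary assay.

1. Streak each stock and start three overnight cultures from separate colonies. Independent cultures show how much an isolate varies from one growth to the next.
2. Adjust the cultures to the same optical density and dilute them 1:100 in medium with 1% sucrose, so that all begin with similar inocula.
3. Dispense 200 µL into three wells per culture. Include wells of sterile medium to measure background staining and reveal contamination.
4. Incubate for 24 hours at 37 °C in 5% carbon dioxide without shaking. Fill unused edge wells with sterile water to limit evaporation.
5. Remove the medium and rinse twice with buffered saline to clear loose cells. Pipette gently against the wall, since a direct jet can dislodge the film.
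6. Air-dry the plate, then add 200 µL of 0.1% crystal violet for 15 minutes. Equal timing keeps staining comparable.
7. Rinse with water until the washes are clear, and dry again. Leftover free dye would inflate the readings.
8. Add 200 µL of 30% acetic acid for 15 minutes and mix to dissolve the bound dye.
9. Read absorbance at 570 nm. Dilute any extract above the reader's linear range, since saturation compresses differences.
10. Subtract the blank, correct for dilution and average the wells from each culture, because the culture is the independent replicate.

Report the mean and spread of the three cultures, and rank the isolates directly by those values.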